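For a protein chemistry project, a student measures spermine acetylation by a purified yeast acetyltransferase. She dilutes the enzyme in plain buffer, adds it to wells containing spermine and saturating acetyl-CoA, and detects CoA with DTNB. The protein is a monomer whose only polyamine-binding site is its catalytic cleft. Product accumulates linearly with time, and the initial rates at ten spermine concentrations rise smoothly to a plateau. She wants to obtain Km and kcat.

Initial rates reflect the state of the enzyme at mixing. SpeG binds polyamine allosterically between subunits, so it calls for dilution and pre-incubation with polyamine, followed by an acetyl-CoA start. This monomer has no such site, and adding it last is appropriate.

At steady state, formation and breakdown of the productive complex balance, giving [ES] = [E]S/Km for spermine concentration S. Substituting E₀ = [E] + [ES] into v = kcat[ES] gives v = kcat·E₀·S/(Km + S). She should fit her existing rates to this hyperbola, take Km from the fit, and divide Vmax by total enzyme, E₀, for kcat.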